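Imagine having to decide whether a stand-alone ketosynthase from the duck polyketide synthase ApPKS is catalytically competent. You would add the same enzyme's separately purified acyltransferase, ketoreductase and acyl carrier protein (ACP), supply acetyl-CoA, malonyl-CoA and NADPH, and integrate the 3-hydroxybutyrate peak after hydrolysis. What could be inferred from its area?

The peak requires successive steps, so schematically:

Signal ∝ carrier loading × ketosynthase priming × condensation × reduction.

Any zero erases the signal, and both final terms involve the carrier. A blank therefore cannot single out a dead ketosynthase. Indeed, separated ApPKS gives no detectable product with its own loaded ACP, but gives product with *E. coli* ACP.

Hence verify the first two terms by mass spectrometry, then vary only the carrier, matching phosphopantetheine-bearing concentrations. If both fail, suspect the fragment and try intact enzyme. Otherwise, accept ketosynthase-dependent product as evidence of condensation.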